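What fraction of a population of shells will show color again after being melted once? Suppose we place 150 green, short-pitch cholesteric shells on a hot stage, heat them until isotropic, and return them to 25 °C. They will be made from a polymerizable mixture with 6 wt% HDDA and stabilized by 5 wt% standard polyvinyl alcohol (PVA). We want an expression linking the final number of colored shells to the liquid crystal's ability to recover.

A counted shell must both survive and regain color, so N = 150 × s × r, where s is the surviving fraction and r is recovery among survivors. Thus N/150 measures r only when s approaches one.

For 6OCB-1-ene/RM257/S5011 shells with HDDA, standard 87–89% hydrolyzed PVA drives s toward zero: they burst within seconds of cooling back from isotropic. At 98% hydrolysis or above, they stay intact, show few or no focal conic domains, and regain color with irregular texture. Assume the same here. Use 5 wt% of at least 98% hydrolyzed PVA in both aqueous phases, and count irregularly colored shells as recovered.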